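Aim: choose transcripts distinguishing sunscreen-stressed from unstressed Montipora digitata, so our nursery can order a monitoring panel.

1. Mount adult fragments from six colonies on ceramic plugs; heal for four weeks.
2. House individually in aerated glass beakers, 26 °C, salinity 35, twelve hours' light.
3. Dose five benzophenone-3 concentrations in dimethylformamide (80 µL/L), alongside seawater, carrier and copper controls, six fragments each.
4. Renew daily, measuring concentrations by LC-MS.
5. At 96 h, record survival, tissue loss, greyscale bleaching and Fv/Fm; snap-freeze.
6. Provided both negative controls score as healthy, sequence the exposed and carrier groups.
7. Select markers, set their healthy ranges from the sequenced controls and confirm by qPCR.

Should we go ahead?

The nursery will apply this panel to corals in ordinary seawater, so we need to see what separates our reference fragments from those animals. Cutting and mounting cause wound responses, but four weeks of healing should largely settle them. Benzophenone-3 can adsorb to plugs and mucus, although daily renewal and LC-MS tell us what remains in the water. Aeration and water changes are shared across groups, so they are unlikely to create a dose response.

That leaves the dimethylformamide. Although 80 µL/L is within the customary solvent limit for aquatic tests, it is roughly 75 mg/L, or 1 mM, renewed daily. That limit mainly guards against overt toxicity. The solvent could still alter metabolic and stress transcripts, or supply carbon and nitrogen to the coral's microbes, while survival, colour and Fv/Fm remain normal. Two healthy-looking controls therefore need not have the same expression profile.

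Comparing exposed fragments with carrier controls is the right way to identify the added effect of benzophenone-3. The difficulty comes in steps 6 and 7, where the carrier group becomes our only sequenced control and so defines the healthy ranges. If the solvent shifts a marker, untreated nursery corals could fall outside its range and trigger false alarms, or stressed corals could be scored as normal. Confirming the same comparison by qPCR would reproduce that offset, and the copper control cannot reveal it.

Could we simply sequence the seawater fragments too? That would reveal an offset, but we would still never see benzophenone-3 acting alone, which matters if the carrier is itself a real stressor. Here we have to rely on the limited experimental evidence for this species, because it cannot be worked out. Below the customary limit, dimethylformamide can make Montipora digitata eject its mesenterial filaments, a stress response visible under a stereomicroscope but missed by everything in step 5. The onset is uncertain, as is any effect on the sunscreen response, but we cannot treat 80 µL/L as harmless.

We should therefore go ahead only with solvent-free dosing. We can saturate seawater by stirring it with excess benzophenone-3 in glass for 48 h, let it settle for an hour, then dilute and measure the particle-free liquid. The seawater group becomes our sequenced control and defines the healthy ranges.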